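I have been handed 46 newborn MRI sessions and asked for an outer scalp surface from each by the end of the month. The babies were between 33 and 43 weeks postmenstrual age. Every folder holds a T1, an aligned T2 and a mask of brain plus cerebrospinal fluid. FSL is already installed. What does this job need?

My instinct is to give Betsurf both images, but in newborns adding T2 can nearly double the average scalp error, and more than double the 95th percentile. Its weaker scalp contrast may drag the fit off a good T1 edge. My term babies would be vulnerable too.

So I will threshold the T1, after dropping scans with cropped, swollen or motion-distorted outlines. I want the cutoff maximising w0 × w1 × (m0 − m1)², with w the voxel fraction and m the mean intensity on either side. Then I will fill the mask in three planes and keep its one-voxel rim.

T1-only Betsurf will be my comparator. I expect a similar average, but its worst misses could reach a centimetre.

The evidence is narrow, so I should trace about three babies at each of four ages and have colleagues repeat two. I will measure nearest-boundary distances both ways and plot each baby's mean, 95th percentile and maximum against age. If means are close, smaller tails win. T2 stays out unless it clearly helps. Finally, I will check circumferences against tape measurements.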